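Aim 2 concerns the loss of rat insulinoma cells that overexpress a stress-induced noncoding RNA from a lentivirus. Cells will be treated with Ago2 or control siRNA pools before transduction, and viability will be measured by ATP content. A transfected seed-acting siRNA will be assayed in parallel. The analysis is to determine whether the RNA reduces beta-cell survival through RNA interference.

Interpretation will rest on an added pair of arms: a seed-acting shRNA that is toxic to these cells and a scrambled shRNA, both delivered and selected like the test RNA. In human colon cancer cells, Ago2 loss prevents transfected siRNA toxicity while expressed shRNAs remain toxic. Results differ between laboratories, and we will treat the same mismatch as possible in rat cells and check for it with these arms. Rescue of the siRNA alone will not be accepted as showing that RNAi is disabled.

After confirming knockdown by western blot, we will divide each agent's ATP signal by that of its matched negative control. Rescue will be defined as an increase in this ratio under Ago2 knockdown, estimated with a confidence interval across independent transductions.

The shRNA contrast will be analysed first. Rescue of the test RNA will be taken as support for RNAi. Its failure to be rescued will be reported as evidence against RNAi only when the shRNA is rescued in the same experiments, and otherwise as indeterminate.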